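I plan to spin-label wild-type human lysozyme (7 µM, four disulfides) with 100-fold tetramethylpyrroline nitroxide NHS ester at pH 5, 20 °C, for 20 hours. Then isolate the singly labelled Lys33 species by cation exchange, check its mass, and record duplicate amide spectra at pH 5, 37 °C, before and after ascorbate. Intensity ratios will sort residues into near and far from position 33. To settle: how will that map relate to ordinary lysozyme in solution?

My first question is whether the label changes the protein being mapped. It adds roughly 170 Da to 14.7 kDa and removes one positive charge from a surface lysine. I would expect that to cost a few kJ/mol at most, against a folding stability of several tens for this four-disulfide protein. At pH 5 and 37 °C, it is roughly 35 to 40 degrees below melting, so a changed fold would need a far larger penalty than is plausible. Overlaying the reduced spectrum on unlabelled lysozyme should show shifts mainly around residue 33.

Next I consider whether the chemistry runs short. Only a few lysine amines per million are unprotonated at pH 5, so labelling is slow, but the ester also hydrolyses slowly, and there is 700 µM of it for 20 hours. Incomplete labelling costs yield, while cation exchange removes unmodified and multiply labelled protein. A few equivalents of ascorbate should then reduce the nitroxide while leaving the disulfides intact.

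Could neighbouring molecules cause false proximity? Even after concentration to 100 µM, they average roughly 25 nm apart, against a broadening range of about 2 to 2.5 nm. That would take substantial association, which is unlikely for this strongly cationic protein at pH 5 and modest salt.

I therefore expect the map to represent ordinary native lysozyme in solution. Amides within roughly 12 to 15 Å of the nitroxide will be strongly attenuated, and those beyond about 25 Å barely affected. The flexible tether blurs position by several ångströms, which suits a near-or-far classification.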